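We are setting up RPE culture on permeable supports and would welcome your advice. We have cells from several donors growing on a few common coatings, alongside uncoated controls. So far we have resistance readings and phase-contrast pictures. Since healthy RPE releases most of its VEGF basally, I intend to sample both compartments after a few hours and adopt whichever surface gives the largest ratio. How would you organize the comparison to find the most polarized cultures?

I would make the position of a membrane marker your deciding measurement. With only a few hours of secretion, coated cultures can show no basal VEGF excess, or even an apical one, while being properly polarized. Your rule could therefore steer you toward uncoated supports and away from good coatings.

1. Grow everything in the same serum concentration to around 28 days, and keep recording resistance.
2. Fix the membranes, cryoprotect them and cut frozen cross-sections 10 µm thick. Stain for nuclei and the basolateral protein BEST1, then image near 63×.
3. Divide total BEST1 fluorescence by signal area on each side. Take basolateral over apical as your index, with values greater than one showing correct polarity.
4. Select the highest average across donors, and check that junctions and actin look epithelial. Where donor variation covers the differences, let resistance, morphology and reliable growth break the tie.

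For supporting evidence, collect VEGF over roughly a day and convert concentrations to amounts. It is uncertain whether the extra time eliminates coating effects, so follow localization if the two disagree.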